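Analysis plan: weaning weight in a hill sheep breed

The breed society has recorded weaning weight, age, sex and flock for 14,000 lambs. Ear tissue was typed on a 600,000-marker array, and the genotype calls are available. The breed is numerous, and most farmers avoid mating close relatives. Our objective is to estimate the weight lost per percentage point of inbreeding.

The primary predictor will be F_ROH, the proportion of the autosomal genome in long runs of homozygosity. These segments are identical by descent, so they expose rare recessives that the array does not type. The convenient alternative, F_UNI, also counts chance homozygosity at common markers. If rare alleles cause the loss, this noise reduces its slope to roughly var(F_ROH)/var(F_UNI) of the F_ROH slope, especially where inbreeding is low.

1. We will exclude markers below 5% minor allele frequency, and markers or lambs with over 3% missing calls, without imputing or pruning.
2. We will call runs in PLINK, starting from minimums of 1.5 Mb and 50 SNPs. These are human settings, so we will revalidate them on simulated sheep genotypes with known descent.
3. We will divide each lamb's summed run length by the sheep autosomal length.
4. We will regress weight on F_ROH, age, sex, flock and ten principal components, allowing for relatedness, and report the slope multiplied by 0.01.

Findings on estimator choice vary between laboratories. The analyst should therefore fit both predictors together and check that F_ROH retains most of the effect.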